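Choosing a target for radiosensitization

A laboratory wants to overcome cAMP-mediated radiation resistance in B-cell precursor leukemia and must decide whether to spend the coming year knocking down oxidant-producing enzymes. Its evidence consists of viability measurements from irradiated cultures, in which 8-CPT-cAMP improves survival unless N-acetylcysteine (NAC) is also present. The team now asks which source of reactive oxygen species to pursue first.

Target selection must wait, because these measurements do not establish that oxidants matter. NAC becomes strongly apoptotic alongside 8-CPT-cAMP in such cells, even without DNA damage and seemingly independently of its antioxidant action. Testing NAC alone will not reveal this. Rebuild the evidence using 100 μM ascorbate, first establishing that ascorbate plus agonist spares unirradiated cultures. Then calculate 1 − (irradiated viability / matched unirradiated viability) for every treatment. Pursue the enzymes if suppressing ROS weakens the agonist's reduction of this value and another compatible scavenger agrees. If protection survives suppression, look elsewhere.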